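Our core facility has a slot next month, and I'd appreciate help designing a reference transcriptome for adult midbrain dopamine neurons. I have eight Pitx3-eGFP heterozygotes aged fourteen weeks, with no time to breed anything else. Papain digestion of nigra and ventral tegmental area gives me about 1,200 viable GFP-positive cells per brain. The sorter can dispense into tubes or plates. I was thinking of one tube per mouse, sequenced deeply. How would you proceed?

Pitx3-eGFP marks Dat-low neurons as well as classical dopamine neurons, and adult isolation can raise their share from around one in ten to more than one in two. About half of them lack dopamine machinery. They pass viability gates, and once they are lysed in a shared tube, deeper sequencing cannot remove them.

Choose plates. Index-sort and sequence single cells from five mice. Build each animal's reference by summing counts from clusters that express Th, Slc18a2 and Slc6a3 (Dat) together. Present Dat-low clusters separately, and state that the main reference excludes their Th-positive members. Don't reject cells for Slc17a6 or Gad2 alone, since some Th-positive neurons express them. Gate on GFP brightness in future only if the index data justify it.

Section the other three brains and count GFP, TH and Slc6a3 overlap from the midline outwards. With sorted fraction s and tissue fraction t, calculate each group's relative recovery as [s/(1−s)]/[t/(1−t)]. My rough figures rest on limited evidence, so weight subtype profiles using your sections. If losses are severe, consider nuclei and repeat the comparison.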